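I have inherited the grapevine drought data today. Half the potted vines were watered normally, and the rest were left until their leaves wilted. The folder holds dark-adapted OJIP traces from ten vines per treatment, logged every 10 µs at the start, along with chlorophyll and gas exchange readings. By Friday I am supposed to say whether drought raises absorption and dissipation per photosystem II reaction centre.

Ordinarily I would compare the exported JIP-test fluxes, but they assume that photosystems share no excitation. Sharing flattens the initial rise and makes every flux per centre read low. If wilting has reduced that connectivity, my watered controls will be underestimated more, and drought could seem to raise absorption without doing so.

So I need each trace's curvature. I will take fluorescence at 50, 100 and 300 µs, at 2 ms (FJ) and at the peak (Fm), then calculate:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

After confirming that the export uses F50 as its origin, I will multiply each trace's fluxes by its own 1 + C and test drought on both versions. Negative or huge C values will send me back to the raw curves.

If the increase vanishes or flips, I must say that it hinges on the connectivity model. That model has had little validation, so I will see which version fits our chlorophyll and CO₂ gain per absorbed photon.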